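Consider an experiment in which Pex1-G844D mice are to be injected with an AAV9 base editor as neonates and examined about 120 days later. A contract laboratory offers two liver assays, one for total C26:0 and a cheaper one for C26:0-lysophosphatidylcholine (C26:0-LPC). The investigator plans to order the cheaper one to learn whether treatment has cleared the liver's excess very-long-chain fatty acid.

The cheaper assay measures just one of the forms in which C26:0 occurs. Let L be the moles of C26:0 held in LPC per gram of liver, and R the moles in all other forms, free or esterified. The total is T = L + R.

Let f = L/T in untreated mutants. If treatment multiplies L by a and R by b, then

T(treated) / T(untreated) = fa + (1 − f)b.

The LPC assay supplies only a. Using it for the total assumes that a = b, which sharing a fatty acid does not guarantee. In these mice, a is about one at four months, in plasma as well as liver, yet liver T falls almost to normal. The decrease therefore lies in R, which that assay never sees. The algebra shows how the results can differ, but the biological reason is still unknown.

Order T directly, with matched wild-type and vehicle controls, and judge rescue from it together with phytanic acid, histology and the fraction of alleles corrected.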